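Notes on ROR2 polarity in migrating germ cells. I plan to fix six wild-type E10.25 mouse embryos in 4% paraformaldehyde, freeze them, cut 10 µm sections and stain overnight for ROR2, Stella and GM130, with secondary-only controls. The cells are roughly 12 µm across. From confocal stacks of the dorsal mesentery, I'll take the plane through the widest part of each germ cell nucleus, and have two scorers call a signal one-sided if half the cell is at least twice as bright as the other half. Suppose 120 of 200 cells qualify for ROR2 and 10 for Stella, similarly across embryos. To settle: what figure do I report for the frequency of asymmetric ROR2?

A 10 µm section will clip most 12 µm cells, so could an off-centre cut make evenly distributed ROR2 look one-sided? Clipping mainly removes the top or bottom of a cell, whereas I am comparing two halves of a thin optical plane through the widest part of the nucleus. That plane will usually contain a complete cell outline.

Stella gives a measure of what remains, since it is scored in the same cells, in the same planes and by the same twofold rule. It qualifies in only 10 of 200 cells, or 5%. Stella is nuclear and cytoplasmic, so it is not an exact match for a membrane receptor, but cuts severe enough to halve the signal on one side of most cells would distort it far more often than that. Sectioning cannot plausibly explain a twelvefold difference, and the agreement across embryos shows that no single specimen drives it.

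I will report asymmetric ROR2 in 60% of germ cells (120 of 200, six embryos), alongside 5% for Stella.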